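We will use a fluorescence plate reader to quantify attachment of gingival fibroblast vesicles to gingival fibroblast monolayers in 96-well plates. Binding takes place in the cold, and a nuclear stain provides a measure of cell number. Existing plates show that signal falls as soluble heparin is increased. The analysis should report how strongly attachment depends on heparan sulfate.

The usual first choice would be to put untreated wells near the reader's ceiling and score everything as percent inhibition. That would conceal an increase. Despite competition by heparin, a more highly sulfated molecule, native heparan sulfate may impede attachment. Taking it off either fibroblasts or their vesicles can multiply binding by about 2 to 2.5.

We will therefore proceed as follows.

1. Treat monolayers for an hour at 37°C with heparinases I and III at 1.2 and 0.6 milliunits/mL, with buffer and chondroitinase ABC comparators.
2. Lock the gain using heparinase-treated pilot wells. Verify with a dilution series that readings are proportional across 10–500% of control.
3. Confirm that heparan sulfate staining and binding of a known dependent ligand both drop.
4. Subtract blanks, normalize to cell number, and retain all values above 100%.
5. Report exp(mean(ln(treated/mock))) across independent runs, with a two-sided t-test on the log ratios.

An increase will be read as evidence of a barrier. That outcome is not universal across laboratories, so the operator should check the pilot's direction before scaling up.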